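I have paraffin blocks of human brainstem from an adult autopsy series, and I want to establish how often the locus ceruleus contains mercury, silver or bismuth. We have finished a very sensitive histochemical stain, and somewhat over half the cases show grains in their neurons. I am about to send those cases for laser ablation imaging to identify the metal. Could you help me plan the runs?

Send the unstained cases too. Autometallography develops only reactive inorganic deposits, while ablation detects an element in any form, and that probably matters more than sensitivity. Budget for half or more of your negatives to show metal, most often silver. That estimate rests on thin evidence, mainly from donors with multiple sclerosis, so check it in step 3.

1. On adjacent 7 µm sections, map silver-107, mercury-201, bismuth-209 and phosphorus with a 50 µm spot, comparing the same side of the brainstem.
2. Score the maps blind to staining, against blanks and surrounding tissue. Require an anatomical pattern, distrust cut edges, and check doubtful silver against silver-109 and processing blanks.
3. Tabulate all four outcomes. Divide the ablation-only cases by all stain-negative cases and give a binomial interval. Keep stain-only cases as positives, since their deposits probably lie below the ablation limit.
4. Where both tests are positive, treat the mapped metals as candidates. Pretreat another section with potassium cyanide, under your laboratory's safety rules, and stain it. Loss of grains supports silver, while persistence points to mercury or bismuth.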